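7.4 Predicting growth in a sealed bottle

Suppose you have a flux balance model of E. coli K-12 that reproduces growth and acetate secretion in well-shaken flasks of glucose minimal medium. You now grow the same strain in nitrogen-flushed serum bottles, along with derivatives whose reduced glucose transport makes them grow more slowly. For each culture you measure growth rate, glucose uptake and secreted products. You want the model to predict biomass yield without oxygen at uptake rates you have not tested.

Replace the model's ATP maintenance as well as closing oxygen uptake. Total maintenance is J = NGAM + GAM × μ, combining non-growth-associated and growth-associated costs at growth rate μ. Because J is fitted, it absorbs any overestimate of respiratory ATP. It reaches about 70 mmol/gDW/h in fast aerobic growth, but anaerobically is about 20 and nearly independent of μ. Keeping aerobic values can underpredict fast fermentative growth by roughly a third to a half.

1. With oxygen closed, fix each culture's measured growth and succinate secretion.
2. Find the J at which minimum glucose uptake matches the measurement.
3. Regress J on μ, allowing a slope near zero. Rescaling the aerobic line would preserve the wrong shape.
4. Make the intercept the maintenance reaction's lower bound and the slope the biomass reaction's GAM. Change ATP, water, ADP, phosphate and protons together, preserving building-block ATP.

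Results differ among laboratories, so test your fit against acetate, ethanol and formate rates withheld from it. Refit for another organism, substrate or growth limitation.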